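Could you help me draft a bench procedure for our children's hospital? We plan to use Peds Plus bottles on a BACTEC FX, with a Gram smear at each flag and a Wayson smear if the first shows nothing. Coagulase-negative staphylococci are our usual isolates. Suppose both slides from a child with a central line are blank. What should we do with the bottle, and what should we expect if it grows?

Subculture the bottle, return it to the instrument, and tell the team that candidemia remains possible.

Your usual ranking may mislead you, because what remains after two stains depends on what those stains overlook. In adult Plus Aerobic and Lytic Anaerobic cultures, about one in eight such flags yields growth. Around half of the isolates are yeasts, nearly all Candida albicans, and very few are coagulase-negative staphylococci. Those proportions are unproven in children and in Peds Plus bottles, so use the adult pattern as a starting point and check it.

1. Retrieve at least a year of flagged cultures.
2. Sort each species into seen on Gram, seen only on Wayson and missed by both.
3. Count by isolate and again by patient episode, since one child's repeated cultures could inflate the yeast total.
4. Compare each species' share of the isolates missed twice with its share of all positives.

If C. albicans is over-represented across children, try acridine orange first, provided you have a fluorescence microscope. Put subculture and reincubation into the procedure now.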